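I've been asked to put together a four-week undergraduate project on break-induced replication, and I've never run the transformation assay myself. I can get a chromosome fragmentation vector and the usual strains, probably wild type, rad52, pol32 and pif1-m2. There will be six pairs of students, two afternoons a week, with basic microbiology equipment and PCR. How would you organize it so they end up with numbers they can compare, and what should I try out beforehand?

I'd have every pair transform wild type and one mutant, giving two pairs per mutant. Each strain gets cut vector and, in a separate tube, a circular control plasmid with the same marker and no telomeric sequence, such as pRS316 for a URA3 vector. Avoid a circular ARS version of the fragmentation vector, which keeps the telomere seed and can give no colonies in pif1-m2, leaving those pairs nothing to divide by. The number to compare is linear colonies divided by circular colonies, corrected for DNA amount and fraction plated, then expressed relative to that pair's wild type.

Use week one for a practice transformation, weeks two and three for two independent experiments, and week four for colony PCR and pooled analysis. Transform on the second afternoon and count on the first of the next week, refrigerating plates after three or four days at 30°C. Supply log-phase cultures and one gel-checked digest for everyone.

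Beforehand, run all four strains twice using lithium acetate/PEG, starting with 1 µg linear vector, 100 ng circle and 30 minutes at 42°C. Include a no-DNA control, and find dilutions giving 50 to 200 colonies. Expect almost nothing from rad52, a large drop in pol32 and probably a smaller one in pif1-m2. Check that the circle transforms every strain, and have the whole class use the same one. Test the PCR too, using primers across the cut site to spot uncut or rejoined vector.

Keep your pilot plates as backup data, and have students report zero linear colonies as below detection.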